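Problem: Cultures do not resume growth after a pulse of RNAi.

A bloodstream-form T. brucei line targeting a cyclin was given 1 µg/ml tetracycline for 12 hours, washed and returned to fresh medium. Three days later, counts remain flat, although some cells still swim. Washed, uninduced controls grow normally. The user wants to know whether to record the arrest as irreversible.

Repeat the pulse with the smallest doxycycline dose that gives complete arrest. Find it by testing 0.03 to 3 ng/ml, centred on 300 pg/ml, against your standard induction in independent repeats. Your original pulse may have left enough drug to maintain silencing. Doxycycline's potency need not prevent recovery at such low concentrations. Simply reducing tetracycline is less attractive, since it needs about 2 ng/ml and is described as less reproducible. Evidence is limited to one VSG line and carryover is unproven, so check that cyclin mRNA returns before calling the arrest irreversible.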